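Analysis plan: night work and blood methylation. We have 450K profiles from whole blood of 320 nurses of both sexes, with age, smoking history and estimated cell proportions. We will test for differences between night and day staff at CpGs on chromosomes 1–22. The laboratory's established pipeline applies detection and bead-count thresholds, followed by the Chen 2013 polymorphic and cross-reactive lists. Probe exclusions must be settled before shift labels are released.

The established pipeline will be used unchanged. A polymorphism list needs replacing or supplementing when it omits chromosomes under study, as happens when the Chen list, which has no X or Y entries, is applied to a sex-chromosome analysis. Every CpG tested here is autosomal, so that gap cannot affect the results. We will apply the quality thresholds across all samples, remove the probes on both lists and record the number lost at each step. The retained CpGs will then be tested against shift pattern, adjusting for sex and the recorded covariates.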